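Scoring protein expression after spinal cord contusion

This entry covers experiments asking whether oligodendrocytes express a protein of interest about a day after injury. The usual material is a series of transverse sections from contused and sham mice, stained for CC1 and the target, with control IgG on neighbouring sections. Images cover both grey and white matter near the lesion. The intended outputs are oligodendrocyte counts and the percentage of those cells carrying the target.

The critical detail is that the images include acutely injured grey matter, where neurons can become CC1-positive by 24 hours. Counting every CC1-positive cell there can inflate oligodendrocyte numbers and credit them with a neuronal protein. Shams will not reveal this, because the labelling appears only after injury. Clean control IgG cannot exclude it either.

1. Outline grey and white matter separately, at matched distances from the epicenter. CC1 remains usable in injured white matter and sham grey matter, so pooling mixes reliable counts with doubtful ones.
2. Co-stain CC1, the target and NeuN. Compare overlap within single cells in injured and sham grey matter to estimate f, the fraction of CC1-positive cells that are neurons. Observed target positivity is f × N + (1 − f) × O, where N and O are the rates in those neurons and in true oligodendrocytes. It can rise while O stays constant.
3. Examine cell shape. A large body with a large, pale nucleus suggests a neuron. This matters because injury can weaken NeuN, so a negative cell is not necessarily glial.
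4. Accept a grey matter cell as an oligodendrocyte only if it has both CC1 and a nuclear lineage marker such as SOX10. This is the decisive step, since it supplies independent evidence of identity.
5. Recalculate positivity per animal, separately for confirmed oligodendrocytes and neurons, to see whether the effect survives. White matter provides a more reliable test of oligodendrocyte expression but cannot identify grey matter cells.
6. If further staining is impossible, limit oligodendrocyte claims to white matter. Describe the grey matter cells as unidentified and possibly neuronal, without calling them "consistent with oligodendrocytes".

These are reasoned precautions based on limited, qualitative evidence. The amount, duration and spread of neuronal labelling are unknown, so measure f in each experiment.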